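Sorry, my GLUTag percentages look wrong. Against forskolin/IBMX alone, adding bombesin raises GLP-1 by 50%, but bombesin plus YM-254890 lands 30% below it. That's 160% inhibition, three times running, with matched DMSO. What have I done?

Probably nothing. Your 160% (80/50) assumes YM-254890 removes only bombesin's contribution, but in GLUTag cells it also suppresses forskolin/IBMX-stimulated secretion, even at 100 nM. Whether that reflects tonic Gq activity or an off-target action is unknown.

1. Run forskolin/IBMX alone, with bombesin, with YM and with both on one plate, plus basal wells with and without YM.
2. Calculate bombesin's percentage boost over its matching control. If forskolin/IBMX plus YM is also 70%, the boost is gone. If it is 47%, it is intact.
3. If that control stays near 100%, test for an unmasked Gi effect with overnight pertussis toxin at 100 ng/mL.
4. Otherwise, repeat with 300 nM PMA, which YM spares, since normalising cannot fully repair heavy suppression. If PMA masks bombesin's boost, try 50 mM KCl.

Meanwhile, report secretion as 150% and 70% of forskolin/IBMX, without claiming Gq dependence.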